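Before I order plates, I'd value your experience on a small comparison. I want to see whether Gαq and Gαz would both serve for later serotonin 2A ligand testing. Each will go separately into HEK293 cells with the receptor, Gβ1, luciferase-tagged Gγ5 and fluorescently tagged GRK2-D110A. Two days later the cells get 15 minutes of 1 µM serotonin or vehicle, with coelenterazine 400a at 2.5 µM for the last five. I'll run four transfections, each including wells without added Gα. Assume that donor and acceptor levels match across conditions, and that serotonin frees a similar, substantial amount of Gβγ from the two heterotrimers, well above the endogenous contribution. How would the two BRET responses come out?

I'd expect two clear BRET increases of about the same size, both well above the response in wells without added Gα. On your assumptions, either subunit should serve.

The sensor works because freed Gβγ, carrying the luciferase on Gγ5, binds the pleckstrin homology domain of GRK2 and brings the fluorescent tag close. That interaction is the same whichever Gα the dimer came from. With matched donor and acceptor levels, similar amounts of free Gβγ should give similar signals.

The thing that would give me pause is that GRK2 also binds activated Gαq through its RGS homology domain, whereas it doesn't bind Gαz that way. With wild-type GRK2, that extra contact could help recruit the acceptor and favour the Gαq response. But you're using D110A, which disrupts the Gαq contact while leaving Gβγ binding intact. That removes the reason to expect a substantial bias between them.

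Then I think about timing. Gαz exchanges and hydrolyses nucleotide slowly, so the two responses could rise and decay at different rates. You're reading after 15 minutes of continuous exposure to a high serotonin concentration, though, and you've already stipulated similar Gβγ release, so those kinetics give no reason for the endpoints to differ. Both conditions also get the same five minutes with coelenterazine 400a, and the fading of its light largely cancels in the ratio.

For each transfection, I'd subtract vehicle from serotonin within each Gα condition, since resting ratios needn't be identical, and show the response without added Gα alongside. You should see a small endogenous response and two larger, comparable ones, differing mainly by ordinary transfection scatter. I'd order the plates and take both forward to ligand testing.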